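Ten minutes at 37 °C in Accutase, following five on the bench, is enough to dim CD11b, a surface marker on macrophages. The enzyme mixture is meant only to release the cells from plastic, but it probably clips the marker as well.

EDTA can be equally misleading. Added to give a fluorescent probe access to bacterial walls, it leaves some otherwise stainable species dark, possibly by removing surface layers or necessary metal ions. In both procedures, a preparatory treatment overreaches, and the loss passes for biology.

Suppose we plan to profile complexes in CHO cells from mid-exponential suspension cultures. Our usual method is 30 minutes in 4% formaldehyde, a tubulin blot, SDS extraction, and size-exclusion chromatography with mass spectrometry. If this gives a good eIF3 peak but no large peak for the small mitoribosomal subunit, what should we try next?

The overreaching treatment here would be SDS, which dissolves cells but also separates unlinked partners. Like the dimmed marker or dark bacterium, the subunit would be underreported. Shortening the exposure, as one does with Accutase, is unlikely to help, because the column also contains SDS. Omitting the treatment, as with EDTA, is the informative test.

Good cytosolic fixation doesn't establish good fixation in the mitochondrial matrix. In human cells, this subunit falls apart even after 6% formaldehyde for 30 minutes, probably from too little crosslinking. For hamster cells, test that possibility as follows.

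1. Search the late fractions and divide each protein's apparent mass by its monomer mass. Values near one across the subunit suggest dissociation.
2. Separate an unfixed, native extract.
3. If you try other concentrations or an NHS-diazirine crosslinker, blot a known matrix complex beside tubulin. Neither change is a proven rescue.
4. If the subunit is assembled only in the native run, report that profile.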